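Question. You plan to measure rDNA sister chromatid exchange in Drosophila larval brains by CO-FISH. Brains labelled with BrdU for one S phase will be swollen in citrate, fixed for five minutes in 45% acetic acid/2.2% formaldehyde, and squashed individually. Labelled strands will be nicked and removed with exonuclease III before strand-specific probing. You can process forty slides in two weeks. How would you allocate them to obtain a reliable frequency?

Model answer. Every replicate shares a harsh treatment that is assumed only to preserve it. Such treatments can also convert the material into forms that resemble the intended product, and replication cannot average that away. Similarly, adding metals back to the enzyme SOD1 can oxidize its cysteines, possibly exaggerating how well the metals prevent aggregation.

Here the treatment is acid fixation, and the intended product is DNA made single-stranded solely through BrdU. Acid probably opens additional entry points for exonuclease on either strand. Misplaced signal could create or conceal apparent exchanges, so forty slides might give a precise but wrong frequency.

In fly testes, a few minutes in 45% acid can cause hybridization without BrdU. Brains may behave likewise, so spend the first eight slides on validation. Fix four labelled and four unlabelled brains in 13% acetic acid/4% formaldehyde for 4–5 minutes, and process them fully. Require blank unlabelled slides and readable spreads, lowering the acid if signal persists. Then divide the remainder among independent batches, each using the validated fixative and an unlabelled control.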